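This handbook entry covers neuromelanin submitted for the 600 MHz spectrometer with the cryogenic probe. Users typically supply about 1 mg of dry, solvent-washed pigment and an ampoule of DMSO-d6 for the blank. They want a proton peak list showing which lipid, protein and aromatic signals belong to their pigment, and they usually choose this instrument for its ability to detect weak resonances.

Higher sensitivity strengthens contaminant signals too. With roughly 95% of the pigment staying solid, traces released from it loom large, and a blank never contains them.

1. Stir the sample very slowly for 48 hours in 0.7 mL of DMSO-d6. Skip sonication, which is unnecessary and has untested effects.
2. Centrifuge and load only clear supernatant. Retain the solid, because the assignments depend on it.
3. Use WATERGATE, since water would swamp this dilute sample. Set the scan count by signal-to-noise at 5.1 ppm; this probe should need fewer than the 8,000 typical at 400 MHz.
4. **Re-extract the retained solid two or three times, keeping acquisition settings fixed.** Fresh solvent removes loosely associated material, including the signals at 7.2, 5.5, 4.6 and 3.7 ppm.
5. Run water-suppressed DOSY, because diffusion faster than dolichol's 5.1 ppm signal flags possible contaminants.
6. Assign the signals that pass both tests, using COSY and HSQC to verify connectivity. Report them as mainly lipid, because the melanic portion has too few protons to show.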